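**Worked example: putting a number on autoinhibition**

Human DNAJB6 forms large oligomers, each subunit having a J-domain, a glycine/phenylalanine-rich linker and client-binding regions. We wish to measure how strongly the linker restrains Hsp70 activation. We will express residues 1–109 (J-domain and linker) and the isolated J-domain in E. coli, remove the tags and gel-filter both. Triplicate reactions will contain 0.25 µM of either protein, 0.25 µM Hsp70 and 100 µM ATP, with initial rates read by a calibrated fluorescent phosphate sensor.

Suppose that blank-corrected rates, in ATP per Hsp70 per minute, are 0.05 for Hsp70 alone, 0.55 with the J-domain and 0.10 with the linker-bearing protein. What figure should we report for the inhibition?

Hsp70 hydrolyses ATP on its own, so the comparison we want is between the increases above that basal rate. The J-domain adds 0.50 ATP per Hsp70 per minute and the linker-bearing protein adds 0.05, leaving one tenth of the stimulation. Comparing the raw rates would give 82%, which counts basal turnover as though the linker had failed to block it.

One concern is whether the assay compresses that difference. If the free J-domain were saturating Hsp70, we would underestimate the restraint. However, isolated J-domains generally bind with micromolar or weaker affinity, so 0.25 µM should lie in the roughly linear range. ATP is ample too, since the fastest reaction uses only about 0.14 µM per minute out of 100 µM.

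The small residual signal also deserves a thought, because a contaminating E. coli ATPase or a little clipped linker could contribute to it. Accounting for all of it would take about 10% free J-domain, which would be visible on a gel, and a blank containing the protein without Hsp70 covers stray ATPase. Either would mean that the true inhibition is somewhat stronger, leaving the conclusion intact.

Finally, residues 1–109 include the linker helix that docks on the J-domain's Hsp70-binding face, so this is a suitable construct for isolating the linker's effect. It omits the oligomerisation and client-binding regions, which could modify that restraint in the whole protein, but that limits the scope of the claim without changing your calculation.

I would report 90% inhibition of J-domain-stimulated ATPase activity, or a tenfold reduction, calculated as 1 − (0.10 − 0.05)/(0.55 − 0.05). State that it applies to residues 1–109 relative to the isolated J-domain, at 0.25 µM of each protein and without client, and do not present it as a measurement of the full-length oligomer.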